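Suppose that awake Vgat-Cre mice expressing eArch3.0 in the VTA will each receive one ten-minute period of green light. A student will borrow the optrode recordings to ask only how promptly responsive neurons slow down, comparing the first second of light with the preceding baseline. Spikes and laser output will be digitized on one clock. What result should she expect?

Misaligned timestamps are the usual worry in latency work, but the shared clock disposes of that.

The long illumination is more interesting, because effects often shrink as exposure accumulates. Poorly coordinated mice, similarly, can look normal on a rotating rod after earlier sessions, possibly through practice. In VTA GABA neurons, eArch3.0 inhibition can diminish within a minute, for reasons unknown. Laboratories report mixed results, so anyone needing ten minutes of suppression should choose eNpHR3.0, which can last thirty, and check that it holds.

To mislead, however, the decline must touch the data that answer the question. This student's measurement is complete after one second, and recovery in the following minutes, which may well occur, cannot change spikes already recorded. Arch works well on her timescale. She should expect a prompt fall in firing, align the spikes to light onset, and measure the latency in the ordinary way.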